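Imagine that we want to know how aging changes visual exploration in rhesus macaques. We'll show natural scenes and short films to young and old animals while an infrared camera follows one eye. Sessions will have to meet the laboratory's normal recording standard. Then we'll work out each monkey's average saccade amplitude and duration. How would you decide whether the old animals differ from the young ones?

Most of you would compare the averages straight away. But meeting a recording standard doesn't mean two groups were recorded equally well.

Here is what we know from humans. When children with and without ADHD search a virtual scene, a significant saccade difference can become inconclusive once you account for one group losing more samples. And the losses are tiny, about one sample in a hundred or fewer for most children. We don't know that monkeys will behave the same way, so we check.

First, give each animal a number, the percentage of its samples marked invalid. Get one for scenes and another for films, and compare the age groups within each task. If they lose similar amounts in similar patterns, go ahead with your ordinary comparison.

Second, if loss differs, run two regressions for each outcome. One contains age group. The other contains age group and that percentage, entered continuously. Which is more accurate? That hasn't been tested, so we use the second to see how sensitive our conclusion is.

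You may object that old age could be the very reason an eye is harder to track. Run it anyway. A gap could distort a measurement whatever produced it. And keep the model if the loss term isn't significant, because your age effect can become inconclusive regardless.

Third, put the two age estimates and their confidence intervals side by side. Suppose the effect weakens. Have you caught an artifact? You can't tell. Perhaps gaps chop up long saccades. Or perhaps fidgety animals really make shorter saccades and also lose more samples. Both guesses predict that weakening.

Finally, publish both fits and choose your sentence. If little changes, say that the difference survives adjustment for overall loss, leaving gap timing unexamined. If it shrinks a lot or turns inconclusive, or young and old don't overlap in loss, say that your analysis cannot disentangle age from tracking quality.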